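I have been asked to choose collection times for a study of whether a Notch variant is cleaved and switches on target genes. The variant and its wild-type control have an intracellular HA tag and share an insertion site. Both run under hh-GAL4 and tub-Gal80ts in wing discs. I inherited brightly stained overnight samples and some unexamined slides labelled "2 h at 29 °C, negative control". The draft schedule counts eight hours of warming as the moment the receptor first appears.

The signal on these slides begins as cells escape Gal80ts, probably at different moments, although that explanation is untested. Some can make detectable Notch within two hours. I therefore cannot trust the supposed negative control, and the draft clock could start after cleavage has begun.

I will first search those slides at high power through the full posterior epithelium, using the anterior for background. I expect solitary cells with perinuclear puncta, which Calnexin staining of fresh discs should identify as endoplasmic reticulum. Unshifted larvae will be my negative control.

Next I will pulse both lines for two hours, adjusting until labelled cells are present but separate, and chase at 18 °C. I will collect at zero, one, two and four hours, checking for reticulum, Golgi, apical membrane, and then endosomes and nucleus. These times are only qualitative guides, so my wild type must confirm them.

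Nuclear HA would suggest cleavage, provided I verify its position with a DNA stain. Target expression may still be undetectable then, so I will test that separately with longer induction.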